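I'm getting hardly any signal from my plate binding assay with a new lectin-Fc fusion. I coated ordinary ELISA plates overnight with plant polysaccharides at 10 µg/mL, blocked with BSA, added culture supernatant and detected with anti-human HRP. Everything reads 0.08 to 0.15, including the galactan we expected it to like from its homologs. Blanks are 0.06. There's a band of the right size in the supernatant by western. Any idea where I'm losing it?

My best bet is that the polysaccharides aren't staying on the plate. Many, especially small neutral galactans, adsorb poorly to polystyrene. In order of likelihood:

1. The coating washes off. Try high-binding plates with 50 µL at 10 to 100 µg/mL in water, dried down overnight at 37°C. Confirm retention with an antibody, such as LM5 for beta-1,4-galactan.
2. There is too little fusion for a weak interaction. A western can detect far less than you need. Concentrate on protein A and titrate from 20 µg/mL. Precomplexing with the secondary for 30 to 60 minutes adds avidity.
3. The buffer is wrong. Use TBS with 2 mM calcium throughout, adding manganese for a legume-type lectin. Purification also removes competing sugars from the medium.
4. Detection is failing. Check that the secondary recognises Fc and its diluent contains no azide.

To separate these quickly, dry 1 µL spots of each polysaccharide at 1 mg/mL onto nitrocellulose, alongside human IgG and your supernatant, then block and probe with precomplexed fusion. Blank IgG means failed detection, a faint supernatant spot suggests too little fusion, and galactan binding gives you a working assay.

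If only the controls appear, try asialofetuin or a lactose-agarose pull-down, and check your galactan's linkage, since beta-1,3 and beta-1,4 backbones suit different lectins.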